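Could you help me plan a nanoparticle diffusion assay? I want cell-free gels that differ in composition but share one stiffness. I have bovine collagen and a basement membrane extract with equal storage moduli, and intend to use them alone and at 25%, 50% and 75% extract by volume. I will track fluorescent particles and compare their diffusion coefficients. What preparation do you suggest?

Start by deciding what spread in storage modulus you can accept, then run both pure gels and all three mixtures on a rheometer. Equal stocks do not guarantee equal mixtures. Dilute pig skin oligomeric collagen becomes softer when blended with equally stiff Matrigel at 50% or 75% Matrigel. Whether your bovine material follows suit is unknown, so test even your 25% gel.

Matching moduli can still conceal different fibril structures. If the readings exceed your allowed spread, revise the recipes and retest, or list stiffness as a confound beside your diffusion coefficients.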